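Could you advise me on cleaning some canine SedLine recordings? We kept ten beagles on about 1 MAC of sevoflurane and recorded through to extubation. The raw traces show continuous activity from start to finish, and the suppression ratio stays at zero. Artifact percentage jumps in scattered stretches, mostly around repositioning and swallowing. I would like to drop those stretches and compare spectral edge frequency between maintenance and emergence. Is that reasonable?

Your traces are continuous throughout, with a suppression ratio of zero, so ordinary artifact rejection is appropriate. Dropping flagged data becomes risky when a dog is deep enough for heavy suppression, because SedLine sometimes labels nearly flat EEG as artifact and the deepest periods then vanish from the analysis. Low artifact alone would not have excluded that state, but your waveforms do. The timing of your flags also fits handling and muscle activity.

Go ahead with the usual plan.

1. Fix an artifact cutoff before looking at the spectral results, and apply it to both phases.
2. Remove epochs above the cutoff, along with any showing obvious movement or poor electrode contact.
3. Calculate the median spectral edge frequency for each dog in each phase.
4. Compare the phases using the paired differences, and give a confidence interval.
5. Report how much recording each phase lost.

Expect emergence to lose more, since waking dogs move. If little survives just before extubation, say that your estimate mainly describes the earlier, quieter part of emergence.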